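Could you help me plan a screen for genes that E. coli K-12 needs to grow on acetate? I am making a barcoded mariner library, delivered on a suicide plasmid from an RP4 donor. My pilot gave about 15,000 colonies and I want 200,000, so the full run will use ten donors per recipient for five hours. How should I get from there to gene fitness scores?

Reliable scores need many independent insertions, and those extra donors may cost you some. Ordinary suicide plasmids lack entry exclusion, so recipients are mated repeatedly and can die.

First put the RP4 exclusion gene trbK inside the transposon, with a promoter and ribosome-binding site active in K-12. Compare both plasmids at 1:1 and 10:1, fixing recipient input and time, and scale up whichever condition gives most mutants per mating. Since trbK persists, check that it leaves acetate growth unchanged. Then map barcodes and score genes by their normalised log2 change in barcode abundance.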